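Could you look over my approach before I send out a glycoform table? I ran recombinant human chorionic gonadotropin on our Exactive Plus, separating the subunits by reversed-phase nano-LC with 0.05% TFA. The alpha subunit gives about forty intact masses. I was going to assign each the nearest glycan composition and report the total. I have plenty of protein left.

That table would probably count TFA adducts as glycoforms and miss real, weak species. Before assigning anything, I would do the following.

1. For a strong, a moderate and a weak form, measure the parent signal and its satellites at n × 113.993/z, where n is 1 to 3 and z is the charge.
2. Rerun in triplicate with All Ion Fragmentation at 10 eV. This is the key change, and it may shrink the satellites about tenfold. In-source CID can leave them intact even at its 100 V ceiling.
3. If your subunits are comfortably separated, also use 0.05% difluoroacetic acid as the sole modifier. Keeping some TFA keeps its adducts. Reselect charge states and check offsets of n × 96.002/z.
4. Count only clean, non-overlapping isotope patterns that exceed one fixed threshold in every run, and call their compositions proposed.
5. Confirm that activation hasn't increased sialic acid loss (291.095 Da).

Experience with these settings is limited, so a paired injection with and without in-source CID is still worthwhile.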